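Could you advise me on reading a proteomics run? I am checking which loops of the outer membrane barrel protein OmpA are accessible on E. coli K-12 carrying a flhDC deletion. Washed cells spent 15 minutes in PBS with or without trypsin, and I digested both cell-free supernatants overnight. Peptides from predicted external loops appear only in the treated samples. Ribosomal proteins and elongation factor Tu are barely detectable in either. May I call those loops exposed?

Your flhDC deletion removes the master regulator of flagellar genes, so these cells build no flagellar export apparatus. Treated-only detection is misleading when a soluble exported protein, such as FlgM from motile cells, is released or recovered more readily with trypsin present. Your strain lacks that route. Other secretion routes could matter for other proteins, but your target is an integral membrane barrel, so the ordinary comparison applies.

Go ahead and subtract the untreated identifications. Keep the OmpA peptides that recur across biological replicates, map their cleavage sites onto the known structure, and report the external loops they come from as accessible to trypsin. Bear in mind that the overnight digestion can add cuts within fragments already released, so make the claim for each loop as a whole. Include your lysis markers in the report, since their low level in both samples supports cleavage from intact cells.

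Leave any loop without peptides unassigned. An exposed region can resist trypsin or give fragments that the instrument misses.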